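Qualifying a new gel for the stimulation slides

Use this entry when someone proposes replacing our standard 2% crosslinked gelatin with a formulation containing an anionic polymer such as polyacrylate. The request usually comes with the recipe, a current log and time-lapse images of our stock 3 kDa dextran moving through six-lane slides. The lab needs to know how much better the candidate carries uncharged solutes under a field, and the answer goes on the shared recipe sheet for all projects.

1. Test neutral 3, 10 and 70 kDa dextrans in both gels, covering the intended cargo size. The stock tracer alone can mislead, because over this range mobility may halve in gelatin yet climb by half with polyacrylate, shifting the comparison about threefold.
2. Equilibrate in the working medium, because serum can reduce mobility.
3. Record resistance R, current I and lane length L, and compute E = IR/L. Each formulation conducts differently.
4. Time the front over matching powered and unpowered intervals in at least three lanes per gel. Use μ = (v_on − v_off)/E to allow for diffusion.
5. Plot μ by size and enter a candidate-to-standard ratio for each, labeled as tracer transport. Merge entries only if both gels change by the same factor within error, since equal polymer content does not ensure similar pores.
6. Check unexpectedly fast large tracers for charge, which adds electrophoresis. Keep the result if they are neutral.
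7. Repeat resistance readings on long runs, because an increase may reveal polymer loss.

Support for these size trends is limited and inconsistent, so verify them for every recipe.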